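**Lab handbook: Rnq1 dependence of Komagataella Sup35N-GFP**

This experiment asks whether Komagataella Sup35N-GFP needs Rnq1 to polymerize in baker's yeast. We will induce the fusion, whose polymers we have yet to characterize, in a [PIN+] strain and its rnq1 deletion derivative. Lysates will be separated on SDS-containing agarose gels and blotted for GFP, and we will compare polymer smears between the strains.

This ortholog's gel behavior is untested here. It might resemble Ogataea methanolica Sup35N-YFP, whose polymers from baker's yeast enter gels only after boiling. Regardless of why, a blank unheated lane cannot establish Rnq1 dependence.

1. Halve each lysate in loading buffer. Boil one half for 7 minutes while the other stays at room temperature, because heat reveals some polymers and destroys others.
2. As a working rule, accept either lane's smear, since amyloid need not collapse.
3. Check both thioflavin T staining and hexanediol resistance, because smears cannot prove structure.
4. Conclude dependence only if the parent shows polymers and both deletion lanes lack them.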